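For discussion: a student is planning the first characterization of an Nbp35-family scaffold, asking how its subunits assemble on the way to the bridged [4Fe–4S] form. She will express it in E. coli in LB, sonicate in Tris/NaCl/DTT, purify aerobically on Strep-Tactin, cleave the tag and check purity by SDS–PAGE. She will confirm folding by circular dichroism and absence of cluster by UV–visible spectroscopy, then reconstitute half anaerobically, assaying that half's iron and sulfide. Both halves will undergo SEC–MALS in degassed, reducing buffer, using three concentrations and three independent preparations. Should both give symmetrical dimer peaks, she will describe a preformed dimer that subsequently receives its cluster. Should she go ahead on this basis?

The proposed conclusion requires the unreconstituted protein to have an empty bridging site. In Nbp35-family scaffolds, each subunit contributes two cysteines to that site, so anything else that joins those cysteines could create a dimer before reconstitution.

Intersubunit disulfides are one candidate after aerobic purification, but DTT at lysis and a reducing SEC buffer make them unlikely to persist. Surviving cluster is another, although enough to hold most of the protein together should absorb noticeably near 400 nm. An elongated monomer cannot easily masquerade as a dimer, because MALS measures mass independently of shape, and the concentration series should help expose weak association.

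Zinc is harder to dismiss. It is available in LB and in the cells, and four thiolates at an interface make an excellent zinc site. Bound zinc tolerates air and can survive DTT, and the purification as described includes no strong chelator. It has no visible absorption, need not alter the circular dichroism spectrum, and adds too little mass for MALS to detect. The iron and sulfide assays would also miss it. A zinc-bridged dimer could therefore give symmetrical peaks at every concentration in all three preparations. The protein may well dimerize through its own surfaces, as related ATPases do, but these measurements would not distinguish the two explanations.

She should go ahead with two additions. First, she should measure metals, particularly zinc, in the unreconstituted half by ICP–MS against a buffer blank. Second, if appreciable metal is present, she should remove it with a chelator under reducing conditions and repeat SEC–MALS on material confirmed to be metal-depleted and still folded. Zinc occupancy is only a plausible risk, but the present checks would almost certainly miss it. A dimer that persists without metal would support the preformed dimer description in vitro.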